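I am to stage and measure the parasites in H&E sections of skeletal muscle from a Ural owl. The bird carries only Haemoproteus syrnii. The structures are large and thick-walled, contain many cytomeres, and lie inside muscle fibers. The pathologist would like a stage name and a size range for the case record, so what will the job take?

A hasty report could get this wrong by treating the lack of a central body as suspicious and leaving the stage undetermined. Haemoproteus megalomeronts normally have a thick wall and no central body, so I have no absence to explain.

When would I worry? I would if this were a thick-walled Leucocytozoon structure with no enlarged host nucleus in view. Then the supposed capsule might be a blood vessel wall around apparent meronts, something recognized in only a tiny number of tawny owls with lSTAL5. That would call for smooth muscle actin staining, a look for vascular features and more levels.

Here the parasite is Haemoproteus, and the structures sit within muscle fibers, which places them outside any vessel lumen. With no coinfection, I have no use for genus probes either. Actin staining or a hunt for a central body would consume tissue without changing my answer.

I'll measure the structures on the existing slides, note their position inside the fibers, and report them as Haemoproteus syrnii megalomeronts.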